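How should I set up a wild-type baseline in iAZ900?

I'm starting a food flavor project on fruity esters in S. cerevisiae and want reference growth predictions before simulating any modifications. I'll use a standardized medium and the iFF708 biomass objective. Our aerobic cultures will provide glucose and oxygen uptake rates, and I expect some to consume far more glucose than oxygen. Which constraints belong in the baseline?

Set the bounds of the mitochondrial aspartate transport reaction to (0, 0). You want iAZ900's equivalent of r_1117 in Yeast 6 and 7. Find it by its metabolites, since it has no gene attached, and leave the aspartate-glutamate exchanger alone.

Then constrain glucose and oxygen to your measurements. Those limits are necessary, but with your setup they still allow a high-flux loop through that transport step, which exaggerates growth at high glucose-to-oxygen ratios. Tuning ATP maintenance won't get rid of it. Save the block in your baseline and use it for every condition.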